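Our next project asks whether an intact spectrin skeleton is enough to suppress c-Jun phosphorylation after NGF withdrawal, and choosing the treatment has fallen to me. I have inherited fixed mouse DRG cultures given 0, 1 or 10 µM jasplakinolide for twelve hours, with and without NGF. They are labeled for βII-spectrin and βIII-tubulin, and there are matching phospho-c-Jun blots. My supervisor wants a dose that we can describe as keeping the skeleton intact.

A quick ranking by ring quality could certify a dose as keeping the skeleton intact when it actually leaves holes. At 10 µM, jasplakinolide maintains order in most places but strips spectrin from some stretches. Withdrawal alone leaves the protein in place and scrambles it. I therefore need each dose to pass two tests.

I'll select unbundled distal axons with the spectrin channel hidden. Proximal axons may score poorly even when healthy, so I'll verify the zone in fed controls.

The first test is occupancy, the fraction of tubulin centerline length that is spectrin-positive in registered widefield images, using one background threshold. The second is STORM autocorrelation amplitude, the 190 nm peak minus the 95 nm trough, calculated both including and excluding bare segments. Both should resemble fed vehicle controls.

Although 1 µM can block c-Jun phosphorylation, I can't assume that it avoids gaps. The coverage evidence comes from one dose in one system, so our fed, drug-treated cultures must supply the estimate. If neither dose passes, I'll recommend further titration before we claim an intact skeleton.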